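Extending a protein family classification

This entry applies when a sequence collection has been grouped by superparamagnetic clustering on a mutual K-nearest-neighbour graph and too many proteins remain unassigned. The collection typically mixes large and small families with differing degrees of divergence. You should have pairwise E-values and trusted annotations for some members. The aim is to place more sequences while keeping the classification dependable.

Always freeze existing assignments before increasing K. Reclustering everything adds links to settled families, whose members can then contribute more new errors than the newcomers do.

1. Exclude E-values above 0.1 to remove unconvincing matches, and calculate distances as −1/log10(E).
2. Scan temperature to full melting at K=2, so that the tightest groups emerge first.
3. Retain clusters that melt without producing multiple subclusters of three or more. Take them from any temperature, because families differ in density.
4. Freeze each and represent it by the member with the lowest total distance to the rest, keeping that member's earliest assignment. This shields the family from later links.
5. Repeat with representatives and unassigned proteins at K=6, 20, 64 and all neighbours to reach divergent families.
6. Check coverage and annotation errors against fixed-K runs each round, since frozen mistakes persist. Stop when additions are too inaccurate.
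7. Score shared, gained and lost proteins separately before attributing errors, because evidence on their contributions is limited.

One K may be enough if families are similarly dense.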